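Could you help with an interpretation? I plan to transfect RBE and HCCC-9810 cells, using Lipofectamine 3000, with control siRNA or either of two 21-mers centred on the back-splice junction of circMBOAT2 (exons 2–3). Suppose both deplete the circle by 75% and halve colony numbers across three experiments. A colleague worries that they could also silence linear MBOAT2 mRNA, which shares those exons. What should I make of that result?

An siRNA directs Argonaute 2 to cut a transcript opposite guide positions 10 and 11, and efficient cutting needs pairing through the seed, across that site and some way beyond it. Back-splicing joins the end of exon 3 to the start of exon 2, so a 21-mer centred there finds its full match only in the circle. Linear MBOAT2 mRNA offers two separate half-sites of about 10 or 11 nucleotides, each next to a different sequence.

For your colleague's worry to hold, one of those half-sites would have to silence the mRNA well enough to halve colony formation. A half match is a very poor substrate for cleavage. The half that pairs with the seed could act like a microRNA site, but a single site of that kind is usually weak, especially in coding sequence, where ribosomes displace the complex. A guide shifted well to one side, with perhaps 15 or more contiguous matching bases, would be a different matter, but yours are centred. I would expect the linear mRNA to stay essentially unchanged, which you can document in the same knockdown qPCR with primers outside exons 2–3.

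I would therefore take the result as good evidence that circMBOAT2 supports colony formation in RBE and HCCC-9810 cells. Report that two junction-directed siRNAs each depleted the circle by 75% and halved colony numbers relative to control siRNA across three experiments.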